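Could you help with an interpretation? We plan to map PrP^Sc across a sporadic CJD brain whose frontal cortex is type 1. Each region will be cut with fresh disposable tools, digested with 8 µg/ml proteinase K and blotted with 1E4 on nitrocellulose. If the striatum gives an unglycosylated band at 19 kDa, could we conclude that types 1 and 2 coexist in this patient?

Most people would ask about carryover from another specimen during dissection, but your disposable tools cover that. My concern is that the second type would be identified solely by where it runs. Anything else with that mobility gets credited to the species you're looking for. In fluorescent assays of DNA nicks, for example, contaminants in the dye can migrate with the DNA and be scored as label.

Here, type 1 itself could supply the misleading signal. With 1E4 at 5–10 µg/ml, it can appear at 19 kDa, as can protease-sensitive abnormal PrP. The evidence is limited, and the likely explanation, a fragile short fragment that 1E4 binds especially well, is unproven. Still, you might report a mixture in a purely type 1 brain.

From that blot, record the striatum as undetermined, without even a provisional type 2. Then digest aliquots at 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C, beside type 1, type 2 and non-CJD controls. Suspect coexistence only if the 19 kDa band persists above 25 µg/ml, where the controls read properly, and also shows with 3F4.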